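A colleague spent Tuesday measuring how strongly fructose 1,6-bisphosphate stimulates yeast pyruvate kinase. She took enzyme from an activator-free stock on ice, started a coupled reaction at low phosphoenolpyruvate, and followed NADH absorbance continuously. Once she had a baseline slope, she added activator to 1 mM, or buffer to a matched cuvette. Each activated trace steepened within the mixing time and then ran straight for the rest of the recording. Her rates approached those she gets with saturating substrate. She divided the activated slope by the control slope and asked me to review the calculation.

Her calculation is sound. A stimulation ratio comes out too low when the enzyme is still responding to its activator while the rate is being measured. Putrescine appears to act this slowly on Trypanosoma brucei S-adenosylmethionine decarboxylase, even at millimolar concentrations, so both arms of that assay are held at 37°C for about two hours before substrate goes in.

Her recordings answer the question directly. A gradual response would make each trace keep steepening after the addition. Hers reach their new slope during mixing and hold it, at close to the enzyme's maximal rate. Activation is therefore complete throughout the interval she fitted, and preincubation would only cost time and possibly some activity.

She should finish in the usual way. She can fit the straight portion after mixing, subtract the slope of a blank lacking pyruvate kinase, and divide the activated rate by the buffer control. She should report the ratio with its replicate variation and the phosphoenolpyruvate concentration, since stimulation shrinks as that substrate approaches saturation.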